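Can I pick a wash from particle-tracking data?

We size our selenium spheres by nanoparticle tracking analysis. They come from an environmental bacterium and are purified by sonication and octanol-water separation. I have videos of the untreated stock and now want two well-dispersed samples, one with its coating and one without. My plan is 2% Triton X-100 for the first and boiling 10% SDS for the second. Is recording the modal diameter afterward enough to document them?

Your spheres still have their natural, lipid-rich cap, so the milder wash may disperse them worse. Triton removes less cap than boiling SDS yet can cause more aggregation, whichever instrument you use. SDS removes most protein without leaving particles bare. Their diameter may barely change or increase stepwise with cap loss, even for one strain, and nobody knows why. A modal diameter can miss both clusters and stripping, so measure these separately.

1. Split three independent batches into untreated, Triton (2%, 27°C, 20 minutes) and SDS (10%, 100°C, 30 minutes) portions. Add SDS portions boiled for 0 and 10 minutes to check for stepwise growth. Wash all twice in water and measure in triplicate.
2. Pellet and resuspend, assaying supernatants separately so that detached material is not counted.
3. Measure carbohydrate directly on particles with phenol-sulfuric acid at 490 nm. Selenium interferes, so add chemically made selenium nanoparticles to the sugar standards to match each sample's background.
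4. Spot particles on filter paper, rinse in methanol, stain with Coomassie and destain. Read eluted dye at 595 nm against albumin for protein.
5. Extract lipids in 2:1 chloroform:methanol and run sulfo-phospho-vanillin at 540 nm against oleic acid. This misses saturated fatty acids.
6. Express each component per milligram of dry particles. The fraction removed is 1 − treated/untreated.
7. Track particles in water, keeping the whole size distribution and its width, and measure zeta potential. Larger sizes suggest aggregation, but steady sizes do not prove an intact cap.
8. Inspect several electron microscopy fields, since clusters and single spheres can coexist.

Support for this ranking is narrow and other labs' results are mixed, so let your own controls decide. For your coated sample, use the untreated stock.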